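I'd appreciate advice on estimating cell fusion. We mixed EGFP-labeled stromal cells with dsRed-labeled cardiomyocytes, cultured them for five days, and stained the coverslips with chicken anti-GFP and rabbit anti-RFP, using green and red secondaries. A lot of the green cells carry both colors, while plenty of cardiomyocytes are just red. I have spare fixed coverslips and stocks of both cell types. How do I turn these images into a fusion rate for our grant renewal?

Normally you would count two-color cells as candidate hybrids, but that assumes an unfused stromal cell cannot stain red. It can if your rabbit anti-RFP is one that also recognizes EGFP. Unfused cardiomyocytes would still be red-only, so your pattern could appear with no fusion at all. This behavior is only thinly documented, but it is easy to check.

First, grow each cell type separately and process it exactly like the co-culture, with both primaries and both secondaries. The stromal coverslip is decisive, because none of its cells contains dsRed. Inspect the whole brightness range.

If those cells stain red, drop the anti-RFP from another coverslip. Should the red disappear, change antibodies and recheck both monocultures. Should it persist, examine the secondaries, bleed-through and autofluorescence.

Next, stain a spare co-culture using a far-red secondary for anti-RFP. This frees the red channel to show native dsRed in the supposed hybrids, although weak expression may escape detection.

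Finally, set thresholds from the monocultures and report validated double-positives over all green cells as your candidate fusion fraction.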